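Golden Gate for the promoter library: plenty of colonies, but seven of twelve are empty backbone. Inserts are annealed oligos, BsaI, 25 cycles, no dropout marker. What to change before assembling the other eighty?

Most likely the parent vector is surviving uncut or regaining its stuffer. Sequence two or three empties: an intact stuffer confirms this, while a closed junction points to compatible overhangs or damaged ends.

1. If the stuffer is intact, add fresh BsaI after cycling, incubate for 30 to 60 minutes at 37 °C, and finish at 60 °C for 5 minutes. Check that the final product has no BsaI sites.
2. If the vector closed on itself, check whether its overhangs can pair, even with one mismatch, and redesign them if so.
3. Phosphorylate the oligos with T4 PNK in ligase buffer if you haven't, since this helps them compete with the stuffer. Anneal by cooling slowly from 95 °C.
4. Use about 50 ng of vector and a three- to tenfold molar excess of duplex. Annealed stocks usually need diluting a hundredfold or more.

Test this on three inserts alongside a no-insert control. If the control gives under a tenth as many colonies, go ahead and pick two or three per construct.

If background persists, gel-purify the cut backbone as one batch. With eighty to make, I'd also start cloning an RFP dropout between the BsaI sites now. It takes a few days and lets you skip parent colonies by eye.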